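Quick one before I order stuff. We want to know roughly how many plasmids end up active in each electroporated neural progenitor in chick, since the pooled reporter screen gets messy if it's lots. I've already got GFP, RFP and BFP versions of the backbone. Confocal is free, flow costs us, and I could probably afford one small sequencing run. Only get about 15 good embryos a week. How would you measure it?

I'd use dilution and confocal, because an equal three-colour mix saturates beyond about ten copies. Keep total DNA and pulses at screen conditions, with GFP as the bulk and RFP and BFP each at 1%, 3% or 10%, using five embryos per mix.

At your screen's timepoint, score about 200 GFP-positive progenitors per embryo, setting thresholds on the unelectroporated side. Mean active copies are roughly −ln(fraction RFP-negative) divided by RFP's share of the DNA, so 60% negative at 3% means about 17. BFP provides a second estimate.

Excess RFP/BFP double positives indicate uneven uptake, and both that and dim single copies make this an underestimate. Immunostaining helps with the latter. Skip flow and save the sequencing for the screen. If copies are high, dilute the library with promoterless carrier.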